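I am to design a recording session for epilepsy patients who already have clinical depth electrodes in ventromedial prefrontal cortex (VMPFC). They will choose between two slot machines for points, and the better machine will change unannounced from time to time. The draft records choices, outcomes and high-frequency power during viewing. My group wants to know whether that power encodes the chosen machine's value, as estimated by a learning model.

The draft never asks how sure the patient is. Yet confidence should climb with chosen value as a machine keeps paying, and fall with it after a switch. In fMRI of young adults rating confidence while learning from monetary gains and losses, ratings beat fitted value at predicting VMPFC viewing activity. I cannot assume that for electrodes or reversals, but if it carries over, value alone would give me a misleading answer.

I will insert a rating before feedback, asking for the probability of having chosen the better machine, from 50% to 100%. I will z-score ratings and value within patient and run, and inspect their correlation. Using VMPFC contacts selected anatomically, I will regress viewing power on value with and without confidence, orthogonalising nothing and keeping other terms fixed. Across patients, I will test both joint coefficients against zero and compare them by paired t-test.

If value survives, I will report value beyond rated confidence. If it fails and confidence is stronger, I will say that ratings predict better, without dismissing value. Otherwise, I will record more sessions.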